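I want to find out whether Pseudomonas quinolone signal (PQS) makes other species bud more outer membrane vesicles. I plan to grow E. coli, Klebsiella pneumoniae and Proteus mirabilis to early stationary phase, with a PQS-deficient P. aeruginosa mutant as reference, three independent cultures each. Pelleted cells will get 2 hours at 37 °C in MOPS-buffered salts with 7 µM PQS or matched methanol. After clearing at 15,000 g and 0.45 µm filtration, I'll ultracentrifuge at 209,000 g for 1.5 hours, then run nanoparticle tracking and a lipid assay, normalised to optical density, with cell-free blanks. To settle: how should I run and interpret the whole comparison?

Your cells leave spent medium, sit briefly in an oxygen-poor pellet, then spend two hours without food. They will slow envelope synthesis, so can they still bud? Probably, because PQS inserts into the outer leaflet and promotes curvature without requiring growth. Early stationary cells tolerate short starvation well, and the methanol controls share the experience.

Some cells could instead rupture and shed fragments that both assays would count. Extensive damage is unlikely at 7 µM, but a little lysis can matter, so compare viable counts and a cytoplasmic marker in the supernatants. PQS itself may leave solution as particles, although this should be modest with membranes available to absorb it. Include PQS in the fully processed blanks.

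Run the comparison as planned. Split each culture between treatments, keep pellet waits short, resuspend gently, match density, magnesium and aeration, and filter promptly. Subtract blanks, normalise to optical density and compare paired PQS-to-methanol ratios within each species, since optical density represents different biomass in each. I expect the Pseudomonas reference to respond, and the others plausibly will too. Increases in both particles and lipid without extra lysis support induced budding in resting cells. A flat result beside a responding reference means no detectable induction at this dose and duration.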